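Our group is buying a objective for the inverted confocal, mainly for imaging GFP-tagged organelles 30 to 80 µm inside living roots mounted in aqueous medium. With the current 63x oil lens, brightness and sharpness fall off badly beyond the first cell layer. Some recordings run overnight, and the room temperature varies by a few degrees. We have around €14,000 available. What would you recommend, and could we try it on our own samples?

I would buy a 40x water immersion objective of NA 1.1 to 1.2, with a correction collar and at least 0.2 mm working distance. Your falloff is most likely spherical aberration from focusing an oil lens into watery tissue. Water immersion removes much of that, although scattering will still cost some signal at 80 µm.

Water evaporates overnight, so budget for an automatic dispenser or a nonevaporating fluid of matching index, such as Immersol W. Silicone immersion is the best alternative if overnight runs dominate and one is made for your stand, since it does not dry and matches cytoplasm well. Your budget is plausible for a water lens, but get quotes including VAT and accessories.

Manufacturers will often arrange a demonstration or loan, so ask for a week on your own microscope and test it this way:

1. Mount roots close against 0.17 mm (#1.5H) coverslips and adjust the collar for the brightest image at about 50 µm.
2. Compare it with your oil lens at 30, 50 and 80 µm, matching laser power and pixel size.
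3. Record overnight to check that immersion and focus hold.

A few degrees will shift focus with any lens, so confirm compatibility with your hardware autofocus, if fitted. Otherwise, enclose the stage, let it equilibrate for two hours and take generous z stacks.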